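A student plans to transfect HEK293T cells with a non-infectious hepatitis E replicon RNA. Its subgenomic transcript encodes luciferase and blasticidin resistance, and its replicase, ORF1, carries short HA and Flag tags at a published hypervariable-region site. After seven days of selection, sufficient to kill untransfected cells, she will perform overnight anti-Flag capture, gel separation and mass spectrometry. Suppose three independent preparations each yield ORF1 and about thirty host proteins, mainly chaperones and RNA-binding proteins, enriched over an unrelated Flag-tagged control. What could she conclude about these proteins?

The first consideration is whether the captured ORF1 comes from cells supporting replication. Blasticidin resistance is expressed from the subgenomic transcript, which requires replicase activity, and input RNA is unlikely to sustain resistance for seven days. Survival therefore argues that the tagged replicase works, while recovery of ORF1 confirms that the tag remains present and accessible. Serious disruption by the tags is unlikely.

Anti-Flag resin also captures some host proteins regardless of the bait. These should appear in the unrelated Flag control as well, so with comparable lysate and resin amounts they are unlikely to explain thirty reproducibly enriched proteins.

The more relevant limit is the nature of the association. ORF1 is a large, multidomain RNA-binding protein, so chaperones may accompany its folding, and RNA-binding proteins may be attached through shared RNA. Overnight capture also allows some exchange after lysis. This could account for a fair share of the list, although chaperones and RNA-bridged partners can be real components of replication machinery. It limits claims of direct binding without undoing the co-purification.

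She can conclude that these proteins reproducibly co-purify with ORF1 from cells selected for replicon activity, making them reasonable candidate host factors. The result does not yet show that any binds directly, resides in the active replication complex or is required for replication. Nuclease treatment would identify RNA-dependent associations, reciprocal capture or proximity labelling would strengthen selected candidates, and depletion with luciferase, translation and viability measurements would test function.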